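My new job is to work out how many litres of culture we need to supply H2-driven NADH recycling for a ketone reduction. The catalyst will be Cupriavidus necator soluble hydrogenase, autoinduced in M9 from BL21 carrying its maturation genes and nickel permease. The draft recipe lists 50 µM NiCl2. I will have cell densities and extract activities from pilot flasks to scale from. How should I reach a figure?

I should settle the nickel dose before calculating any volume. In this system 1 µM suffices, and with the permease, 50 µM sacrifices activity and would inflate my estimate. I'll run triplicate pilots at 0, 1, 25, 100 and 500 µM, measuring specific activity and final density.

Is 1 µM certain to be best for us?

No. Labs get different answers, for unexplained reasons, and the IPTG-induced regulatory hydrogenase improves up to 100 µM. I'll calculate our litres from the lowest dose that gives full activity and acceptable growth in my pilots.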